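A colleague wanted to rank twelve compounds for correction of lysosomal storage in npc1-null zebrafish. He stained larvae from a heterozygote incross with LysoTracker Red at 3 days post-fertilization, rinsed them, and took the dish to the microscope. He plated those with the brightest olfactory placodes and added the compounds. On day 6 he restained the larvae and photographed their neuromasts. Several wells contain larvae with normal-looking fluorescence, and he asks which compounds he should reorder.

The compounds cannot be ranked yet, because the normal-looking larvae may never have been mutants. All genotypes take up LysoTracker, and mutants start out only slightly brighter. Siblings outnumber them three to one, so picking immediately lets in animals that will later pass for rescues. Useful contrast appears during washout, as sibling placodes fade and mutant placodes stay bright for several hours. Rinsing alone does not provide that time.

He should genotype the apparent rescues and repeat the test as follows.

1. Rinse the 3-day larvae twice in egg water, and carry known wild types through the procedure in parallel.
2. Stain for one hour in darkness with 1 µM LysoTracker Red DND-99, diluted 1:1000 from a 1 mM stock.
3. Rinse three times.
4. **Hold the larvae in dye-free egg water for two hours, in the dark at 28.5°C.** This is the essential change. Stagger batches so that each waits equally long.
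5. Anesthetize a few at a time in 0.16 mg/ml tricaine, and view the paired placodes in front of the eyes under red fluorescence.
6. Check that the wild types have gone dim. Otherwise, replace the water and extend the wait.
7. Rinse and plate the larvae that remain strongly fluorescent. Expect about a quarter, and suspect incomplete washout if there are many more.
8. Treat for three days, including vehicle controls and 2.5 mM 2-hydroxypropyl-β-cyclodextrin as a positive control.
9. Restain on day 6 and measure the neuromasts. Expect untreated mutants to be roughly one and a half times as bright as wild types. Genotype every apparent rescue before ranking.

Support for the sort is thin, so he should first score a pilot at one, two and three hours and genotype both bright and dim larvae. Neuromasts also touch the water directly, so even a real response does not establish benefit to the liver or survival.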